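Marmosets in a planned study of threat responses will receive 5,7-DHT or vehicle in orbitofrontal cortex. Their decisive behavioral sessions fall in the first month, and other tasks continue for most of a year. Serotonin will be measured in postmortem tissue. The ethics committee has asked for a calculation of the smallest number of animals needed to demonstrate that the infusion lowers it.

Let d(t) be the sham mean minus the lesion mean at time t. With n animals per group and standard deviation s, its standard error is s√(2/n). Achieving 80% power at two-sided alpha 0.05 requires a difference of about 2.8 standard errors. Solving, with a small-sample correction, gives n ≈ 16 × (s/d(t))² + 1.

The collection date dominates this expression because d(t) shrinks. Cortical infusion leaves most raphe neurons alive, and serotonin returns, probably as their axons regrow. In rats, orbitofrontal d is around 80 percentage points at three weeks and can reach zero by about three months, while medial prefrontal d shrinks only partway. Assuming s = 25, an 80-point deficit needs three animals per group, and a 10-point deficit needs 101. At zero, no number suffices.

Therefore, calculate n for a separate, identically infused cohort and its shams, collected as the decisive sessions begin. Plan for year-end tissue to be near sham. Marmosets can also recover, but the rat timetable is approximate and may not transfer, so pilot timing and variance first.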